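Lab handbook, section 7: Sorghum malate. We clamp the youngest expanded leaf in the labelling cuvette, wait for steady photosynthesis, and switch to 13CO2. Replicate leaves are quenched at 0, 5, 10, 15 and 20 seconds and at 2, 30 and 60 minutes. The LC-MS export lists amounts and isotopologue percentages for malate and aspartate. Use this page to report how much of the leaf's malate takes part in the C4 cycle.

Reporting the final labelled percentage can overstate the C4 pool, possibly twofold or more. Even a flat plateau can include non-photosynthetic malate that labels over minutes.

1. Confirm that unlabelled aspartate (m0) falls in one phase to below 10–20% within two minutes. It serves as the clock because it shares malate's precursor and is nearly all active.
2. Plot malate m0 (%) against aspartate m0 (%), one point per leaf, so each leaf supplies its own clock reading.
3. Fit y = a + bx using only 0–20 s, before slower pools contribute much.
4. Report **100 − a** as the active percentage, with its confidence interval. The intercept represents malate still unlabelled when aspartate is extrapolated to complete labelling.
5. List 100 minus plateau m0 alongside it as an upper bound. Results differ between labs and the gap may be small, so check it for every condition.

The fit reads low if active malate turns over more slowly than aspartate, and high if much aspartate is inactive. Its pool sizes lack independent confirmation.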